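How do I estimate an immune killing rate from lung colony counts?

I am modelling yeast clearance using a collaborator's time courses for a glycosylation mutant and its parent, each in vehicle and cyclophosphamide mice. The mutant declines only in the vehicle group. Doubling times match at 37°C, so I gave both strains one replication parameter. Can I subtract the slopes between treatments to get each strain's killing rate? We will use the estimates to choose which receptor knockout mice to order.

Those counts arise from replication minus death in an animal whose temperature moves between roughly 36.5°C by day and 37.8°C at night. Some glycosylation mutants grow normally at 37°C yet stall at 38°C. Cyclophosphamide can lower body temperature by about a degree, so it may restore replication while also reducing killing. Your subtraction would assign both changes to immunity and could send you after an irrelevant receptor.

Before fitting, request growth curves and agar spots for parent, mutant and complemented strains at 36, 37, 38 and 39°C. Calculate R(T) = mutant growth rate / parent growth rate from at least three runs. Also request light-phase and dark-phase core temperatures for both treatments.

If R stays near one and viability holds across that range, cooling is an unlikely explanation. If R falls at vehicle temperatures, these counts cannot isolate killing. You then need treated mice warmed to control temperatures, or a verified immune depletion that leaves temperature unchanged. Evidence for rescue by cooling is still indirect, so test it before ordering knockouts.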